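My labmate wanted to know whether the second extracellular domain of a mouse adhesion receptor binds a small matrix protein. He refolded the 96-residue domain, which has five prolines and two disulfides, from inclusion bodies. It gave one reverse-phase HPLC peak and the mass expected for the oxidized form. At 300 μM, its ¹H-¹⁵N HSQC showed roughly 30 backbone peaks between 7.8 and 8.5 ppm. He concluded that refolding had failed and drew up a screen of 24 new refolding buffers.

Before screening buffers, he should look at this same preparation at low concentration with CHAPS. The spectrum shows only a third of the expected 96 − 5 − 1 = 90 peaks. Overlap could explain some of that gap, but so could aggregation of a folded domain. Lines from rigid residues widen roughly in proportion to particle mass, so the core disappears while mobile regions remain. His HPLC and mass measurements would normally break up the aggregates without revealing them.

I would proceed as follows.

1. Bring an aliquot to about 20 μM and repeat the HSQC. Signal-to-noise follows concentration times the square root of the scan count, so fully offsetting this fifteenfold dilution would take 225 times the scans. Run as long as is practical and contour close to the noise.
2. Add CHAPS, a mild zwitterionic detergent, to the diluted sample at perhaps 2, 5 and 10 mM. Keep pH and temperature fixed. The amounts are adjustable, but do not stop before trying dilution and detergent together.
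3. Tally all backbone peaks and the dispersed ones at every point. Select the gentlest condition giving close to 90.
4. Keep the preparation if many dispersed peaks emerge. Strong central peaks may signal remaining aggregates, which size-exclusion chromatography can check. If almost all the peaks are present, sharp and still clustered, turn to disulfide scrambling, cofactors and construct boundaries.

For the binding question, a negative result in CHAPS would be inconclusive because detergent may interfere. He should label the matrix protein with ¹⁵N and add a slight excess of unlabeled domain in detergent-free buffer. Fading peaks matter as much as moving ones, since attachment to an aggregate can erase signals. A nonbinding domain provides a control, and comparing affinities of receptor constructs with and without domain two helps distinguish a real contribution from stickiness.

This approach rests on little evidence, and even good dispersion would leave native disulfide pairing to be confirmed by peptide mapping.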